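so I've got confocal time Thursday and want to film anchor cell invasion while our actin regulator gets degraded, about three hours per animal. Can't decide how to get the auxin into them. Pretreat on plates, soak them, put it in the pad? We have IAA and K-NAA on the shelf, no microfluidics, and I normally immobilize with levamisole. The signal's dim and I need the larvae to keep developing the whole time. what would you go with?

I'd pretreat on plates and also put K-NAA in the pad, so depletion continues while you film. K-NAA is water-soluble and more photostable than IAA, which can form toxic products under blue light.

1. Synchronize larvae to reach early or mid L3 on Thursday. Pick at the P6.p two-cell stage, before breaching.
2. Give them 30 to 60 minutes on seeded 1 mM K-NAA plates, or 4 mM if your target degrades slowly.
3. Mount on 5% agarose in M9, with the same K-NAA concentration in the pad and drop. Use your lowest effective levamisole dose, add a little OP50 to support development, and seal with VALAP, leaving a small air gap.
4. Image near 20°C, taking a short stack every five minutes at 1 µm spacing. With a dim signal, bin or open the pinhole before raising laser power.

If you need to capture the initial loss of signal, skip pretreatment and let the pad start depletion. Soaking suits batches, but larvae need food in the liquid.

Before Thursday, check that mounted larvae reach the P6.p four-cell stage and beyond. If they stall, reduce levamisole or try 0.1 µm polystyrene beads. Film an auxin-free control too, so you don't mistake imaging damage for an invasion defect. The two auxins can give different phenotypes, so before trusting a weak or absent defect, score invasion after plate treatment with each, including solvent and untagged controls.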